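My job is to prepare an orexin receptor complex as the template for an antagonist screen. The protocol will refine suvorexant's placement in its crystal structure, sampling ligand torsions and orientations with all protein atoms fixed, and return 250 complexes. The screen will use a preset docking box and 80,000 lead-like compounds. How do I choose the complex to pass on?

Ordinarily I'd keep one that matches the crystal pose. That means dismissing the others untested for being atypical, which can lose the very candidate one wants. After flexible refinement, a flipped ligand sometimes leaves the best screening pocket, probably because the protein has settled into a shape that suits other chemistry. Then I'd need to cluster by contacts and benchmark across the clusters.

But for that to happen, different poses must leave different pockets. In this protocol no protein atom moves, and the box doesn't depend on the pose. Once I delete suvorexant, all 250 receptors are identical, so there is no better pocket among the rejects.

I'll take a well-scored complex within 2 Å of the crystal pose, with the expected contacts, as the reference. Then I'll remove the ligand, build the grid and pass it on.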